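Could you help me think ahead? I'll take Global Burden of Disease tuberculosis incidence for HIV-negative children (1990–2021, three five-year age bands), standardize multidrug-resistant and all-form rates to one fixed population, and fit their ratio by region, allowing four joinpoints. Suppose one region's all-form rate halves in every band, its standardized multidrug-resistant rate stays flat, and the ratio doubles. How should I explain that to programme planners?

Tell planners that multidrug-resistant tuberculosis now makes up twice the share of childhood tuberculosis because other tuberculosis has declined while resistant disease has not. On these estimates, a child's age-standardized risk of developing resistant disease is unchanged.

A worked example helps. If the all-form rate falls from 100 to 50 per 100,000 and the resistant rate stays at 2, the share rises from 2% to 4%. The whole increase comes from the shrinking denominator.

You might wonder whether standardization produced the trend, since it reweights the age bands. That would need the weights to change over time, or the bands to follow different trends so that the choice of weights mattered. Your weights are fixed, and the all-form rate halves in every band, so its weighted average halves under any standard population. Dividing your flat standardized resistant rate by that must double the ratio. A different standard could shift the level of the share, but to erase the doubling it would have to turn a flat resistant rate into a halving one, which is implausible from reweighting three childhood bands.

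For planning, the message is that progress against tuberculosis overall has not been matched for resistant disease. A child who develops tuberculosis is now about twice as likely to have a resistant form, which strengthens the case for rapid resistance testing and for tracing the child contacts of adults with resistant disease. The need for paediatric second-line treatment per head of child population is about the same as before, so budgets should follow that rate and the number of children.

Show the two rates alongside the ratio, with their uncertainty intervals, and use the joinpoints to say when the share changed pace. A suitable headline would be: "Childhood tuberculosis incidence has halved, but the multidrug-resistant rate has not fallen, so its share has doubled."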